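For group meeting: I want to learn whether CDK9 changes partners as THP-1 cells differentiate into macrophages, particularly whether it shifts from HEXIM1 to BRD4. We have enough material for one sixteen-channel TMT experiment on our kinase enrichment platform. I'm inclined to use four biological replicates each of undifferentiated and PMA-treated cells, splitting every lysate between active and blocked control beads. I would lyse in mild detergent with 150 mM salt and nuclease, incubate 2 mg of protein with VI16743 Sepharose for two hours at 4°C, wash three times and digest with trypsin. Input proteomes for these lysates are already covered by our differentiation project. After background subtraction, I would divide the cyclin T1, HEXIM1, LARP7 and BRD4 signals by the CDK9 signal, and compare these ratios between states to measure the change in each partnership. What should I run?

We need the complexes to survive lysis, and the nuclease puts that in doubt. HEXIM1 holds CDK9 and cyclin T1 as part of a particle built on 7SK RNA, which also carries LARP7. If our enzyme is Benzonase or similar, it will very probably dismantle that particle and free CDK9 to bind BRD4 in the tube. We could erase a real difference between states while still getting tidy replicates. Dropping digestion altogether risks leaving chromatin-bound BRD4 in the pellet, so we want to cut DNA alone.

Then we have to ask whether a protein on these beads arrived with CDK9. VI16743 captures many kinases, and some kinase inhibitors also bind bromodomains, so BRD4 could come down directly or with another target. Blocked beads lack the ligand and would reveal neither route. Competition with a selective CDK9 inhibitor would help, but HEXIM1 engages the catalytic cleft, so an ATP-site ligand might also undersample or disturb the inhibited pool. We can't be sure how strong that bias is, but it would fall on exactly the comparison we care about, and dividing by CDK9 wouldn't remove it.

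Other worries look smaller. PMA may raise cyclin T1 and HEXIM1 abundance, but our input proteomes will show that. Mild detergent and 150 mM salt should spare the complexes, and four replicates should reveal a substantial shift, even with some TMT ratio compression.

So we should spend the sixteen channels on a CDK9 immunoprecipitation, using an antibody against its C-terminal tail and splitting each of the eight lysates between that and matched IgG beads. We should lyse with RNase-free DNase I plus RNase inhibitor in place of the general nuclease. The planned ratios can stay, and falling HEXIM1 and LARP7 alongside rising BRD4 would support the switch within the extractable CDK9 pool.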